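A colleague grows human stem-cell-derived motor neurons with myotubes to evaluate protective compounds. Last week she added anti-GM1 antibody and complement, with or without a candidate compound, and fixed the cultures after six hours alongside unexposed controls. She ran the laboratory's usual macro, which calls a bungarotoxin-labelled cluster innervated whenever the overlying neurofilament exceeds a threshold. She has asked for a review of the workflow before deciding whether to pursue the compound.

The macro cannot yet support that decision. It assumes that an injured ending loses its neurofilament, but the cytoskeleton can disintegrate into stainable pieces that stay put. Those pieces pass the threshold, so unprotected cultures may appear well innervated and a useful compound may be discarded.

This concern rests on limited mouse evidence and may not transfer to cultures. She should view injured and unexposed wells side by side, noting how beaded healthy immature endings look. If injury erases the staining, the macro is adequate.

If pieces persist, she should write down criteria with example images and rescore coded stacks. For each condition in each independent culture, she should choose at least 100 clusters by bungarotoxin alone and sort their endings into continuous, fragmented and absent, confirming breaks through the depth of the stack. The main result becomes continuous endings as a percentage of all chosen clusters, with fragments counted as damage and independent cultures as replicates. Some cultured clusters are never innervated, so she should show all three categories against the unexposed baseline. A second blinded reader should check her calls.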